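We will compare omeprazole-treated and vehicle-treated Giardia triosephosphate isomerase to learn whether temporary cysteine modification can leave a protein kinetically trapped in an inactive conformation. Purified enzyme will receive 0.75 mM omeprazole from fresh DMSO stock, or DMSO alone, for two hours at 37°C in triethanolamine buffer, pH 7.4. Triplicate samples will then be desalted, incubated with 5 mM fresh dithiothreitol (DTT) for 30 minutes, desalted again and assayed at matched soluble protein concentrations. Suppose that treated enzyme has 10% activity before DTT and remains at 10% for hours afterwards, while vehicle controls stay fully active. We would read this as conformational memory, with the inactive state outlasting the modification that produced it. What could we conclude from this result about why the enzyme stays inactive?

The proposed reading requires that omeprazole caused the inactivation, that the modification was then removed, and that the protein nevertheless stayed inactive. The fully active vehicle controls exclude DMSO, warming and handling as sufficient causes. Matching soluble protein addresses simple loss by precipitation, and two desalting steps make inhibition by free drug unlikely. Persistence is measured directly. Removal, however, is inferred solely from the addition of DTT.

How secure is that inference? Activated omeprazole forms mixed disulfides with cysteines, and fresh 5 mM DTT should readily cleave exposed ones. But thiol exchange requires physical access to the bond. A bulky adduct lodged in a pocket, or enclosed as the protein rearranges, could survive 30 minutes under native conditions. Two hours with 0.75 mM of a drug that decomposes into several reactive species could also produce linkages that DTT cannot reduce. Desalting would remove neither, and the vehicle control cannot test removal because it never carried an adduct.

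The activity offers no reassurance. Remaining at 10% before and after DTT is exactly what would happen if the inhibitory modification never came off. Conformational memory could give the same numbers, so the result cannot separate them. Even recovery after unfolding and refolding with reductant would be ambiguous, since that would both expose buried adducts and reset the fold.

The result would therefore establish only that omeprazole causes inactivation that this DTT treatment does not reverse, with retained covalent modification an unexcluded and simpler explanation. Before accepting conformational memory, I would require intact-protein mass spectrometry of the final assayed material, without further reduction, alongside vehicle and pre-DTT samples. The claim becomes credible only if adducts are detectable before DTT and the unmodified fraction afterwards is far too large to be explained by the 10% activity, allowing for one adduct disabling a dimer.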